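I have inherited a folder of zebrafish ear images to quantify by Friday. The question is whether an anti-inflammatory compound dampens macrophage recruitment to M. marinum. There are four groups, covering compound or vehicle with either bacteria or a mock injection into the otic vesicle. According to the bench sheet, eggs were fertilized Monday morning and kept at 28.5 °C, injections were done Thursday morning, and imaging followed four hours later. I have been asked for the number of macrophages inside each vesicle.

Before drawing outlines, I need to know whether the interior will represent the response. It would be a poor guide in four-day-old larvae, because recruited macrophages then tend to remain in the tissue around the ear, and I would have to include that tissue. Monday morning to Thursday morning makes these fish three days old, and they were raised at the standard temperature. Counting within the vesicle works at that age and time point, so I will do the job as requested.

I will have the filenames scrambled, trace the wall in each stack, and mark the macrophages within it. Stepping through neighboring slices should stop me from marking a branched cell twice. Each larva gets one row in the spreadsheet.

Once the labels are restored, I will take the infected mean minus the mock mean, separately for compound and vehicle. That allows for cells already present or drawn by the puncture. Friday's figure will show the individual counts and the difference between the two net responses, with a confidence interval.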